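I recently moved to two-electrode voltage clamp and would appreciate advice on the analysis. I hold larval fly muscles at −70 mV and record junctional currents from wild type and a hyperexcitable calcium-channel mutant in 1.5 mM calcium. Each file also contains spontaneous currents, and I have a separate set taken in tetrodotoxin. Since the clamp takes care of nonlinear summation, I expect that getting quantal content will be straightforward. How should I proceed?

Clamping cannot tell you how many vesicles make up a spontaneous current. In such mutants these events may remain oversized after tetrodotoxin or calcium withdrawal has removed the giants. Multivesicular release is the likely, though unproven, reason.

At the same holding potential, without toxin, decrease calcium individually for each genotype until roughly 80% of well-suprathreshold pulses evoke nothing. Build a histogram from about 100 time-locked currents and locate the first peak beyond the failures. Check that less calcium leaves it in place, then divide your mean current at 1.5 mM by that amplitude.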